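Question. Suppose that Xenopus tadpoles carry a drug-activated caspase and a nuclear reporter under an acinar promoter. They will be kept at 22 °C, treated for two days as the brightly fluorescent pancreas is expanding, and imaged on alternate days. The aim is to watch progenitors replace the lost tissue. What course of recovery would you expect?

Model answer. A short treatment is being asked to cover a population that is still forming. Whatever it misses stays functional and softens the effect. In electroporated mast cells, for example, those without the plasmid keep secreting and obscure what the introduced gene does.

Here, cells too immature to express the caspase may survive. I would suspect prompt regrowth from them, concealing any slower response from progenitors.

Zebrafish provide the precedent. Acinar ablation during rapid proliferation, at 5–7 days after fertilization, spares about 6%, and regrowth begins early. At 7–9 days it spares virtually nothing, and recovery stalls for about four days. To test this in tadpoles, locate the decline in proliferation with 48-hour EdU labelling, and ablate before and after it. The later group should have almost no EdU-positive acinar nuclei through day 4 after washout.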